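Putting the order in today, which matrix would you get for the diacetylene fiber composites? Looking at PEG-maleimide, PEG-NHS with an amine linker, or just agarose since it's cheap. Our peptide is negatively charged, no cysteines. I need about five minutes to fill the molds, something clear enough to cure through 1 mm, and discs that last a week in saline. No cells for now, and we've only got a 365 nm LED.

I'd order agarose, in a low-gelling-temperature grade. It stays liquid at 35 to 37 °C while you fill the molds, is clear enough at 1 mm, lasts well over a week in saline, and doesn't react with your peptide.

Test the lamp today. Diacetylenes absorb weakly at 365 nm, so an intense source can work but may need around 45 minutes. If an aliquot stays pale, borrow a 254 nm crosslinker or add a 254 nm hand lamp to the order. A photoinitiator such as LAP can sometimes drive the reaction at 365 nm, but I wouldn't rely on it untested.

For the first batch:

1. Assemble the fibers at twice the final concentration. Dissolve agarose at 3% in water or dilute buffer, then cool it to 37 °C. Start with both at pH 7.
2. Briefly warm the fibers, mix gently 1:1, and fill prewarmed molds with 1 mm spacers. Keep the salt low, since it can bundle anionic fibers.
3. Set at 4 °C for 20 to 30 minutes.
4. At 365 nm, irradiate under mineral oil to prevent drying, and keep the discs cool. At 254 nm, irradiate uncovered or through quartz, trying 15 seconds to a few minutes per face. Stop at the deepest blue. Cut one disc to check the middle, since the fibers themselves absorb strongly.
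5. Transfer to saline and store in the dark, watching for leached color and softening.

If the middle stays pale, polymerize the fibers before mixing, checking first that they stay blue at 37 °C.

PEG-NHS with a multi-arm PEG-amine is the better choice if you need tougher, more elastic discs or can't warm the fibers. A positively charged amine linker may stiffen them further by binding your fibers. Start near 5% total polymer in dilute phosphate at pH 7. Lowering the pH buys working time but can reduce polymerization, probably by changing the fiber packing, so compare the color of irradiated aliquots first. Choose a version without an internal ester, and expect it to couple to any free amines on your peptide.

I'd skip PEG-maleimide, which needs a separate thiol linker and usually gels in seconds. If you want the LED to cure the matrix itself, use 10% PEG diacrylate with 0.05 to 0.1% LAP, though the fibers will probably need a much longer exposure.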